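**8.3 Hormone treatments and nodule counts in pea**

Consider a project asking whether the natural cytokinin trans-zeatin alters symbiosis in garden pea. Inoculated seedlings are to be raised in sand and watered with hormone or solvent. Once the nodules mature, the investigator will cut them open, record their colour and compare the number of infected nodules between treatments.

A quick count of pink interiors might credit the hormone with infections that never occurred. In chickpea grown in nitrogen-free vermiculite, the synthetic cytokinin benzylaminopurine induces uninfected pseudonodules whose centres become visibly pink. Whether this carries over to pea or zeatin is an open question, so the project needs its own check.

Grow uninoculated peas with the intended zeatin dose beside uninoculated and inoculated solvent controls. Halve mature structures and note their colour. Embed several, including pink ones, in 3% agarose, cut at 100 μm and stain with 0.05% toluidine blue at pH 4.4. In chickpea, infected cells are large and dark purple, whereas pseudonodule cells are smaller and unstained within. The inoculated controls supply the reference for pea.

Is staining certain to settle the matter? No. The dye is not specific to rhizobia and could overlook sparse infection. Resolve doubtful cases by testing isolates from surface-sterilised structures on sterile-grown peas, alongside isolates from true nodules.

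Retain colour scoring if pink occurs only in infected nodules, and change to sections if it occurs without infected cells.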